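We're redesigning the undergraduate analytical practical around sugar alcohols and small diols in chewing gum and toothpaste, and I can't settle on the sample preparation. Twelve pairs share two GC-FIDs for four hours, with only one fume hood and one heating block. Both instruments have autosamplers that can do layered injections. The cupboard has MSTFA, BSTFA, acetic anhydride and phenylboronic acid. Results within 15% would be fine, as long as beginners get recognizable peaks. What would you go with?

I'd use acetic anhydride and buy 1-methylimidazole as the catalyst. It tolerates water, needs no heating and gives one stable peak per polyol. Layered silylation struggles with wet extracts and sorbitol, while phenylboronic acid mainly suits diols.

Extract 100 mg of product into 10 mL of water containing 1,4-butanediol as internal standard. To 100 µL, add 200 µL of catalyst and 1 mL of anhydride. After ten minutes, quench carefully with 5 mL of water, cool, and extract into 2 mL of dichloromethane. Stagger pairs through the hood, with dispensers set up.

A midpolarity column and a 20 minute cycle allow roughly one injection per pair plus shared standards. Check sorbitol and mannitol separation beforehand, choose gum without maltitol, which elutes very late, and freeze it for easier crushing.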